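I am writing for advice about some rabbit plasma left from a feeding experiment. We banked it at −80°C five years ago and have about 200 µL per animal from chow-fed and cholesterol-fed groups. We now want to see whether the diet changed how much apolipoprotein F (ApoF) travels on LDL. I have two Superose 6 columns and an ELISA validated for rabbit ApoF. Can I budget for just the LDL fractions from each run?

Please budget for the full profile. In human plasma kept at −80°C, ApoF slowly comes off LDL and turns up at roughly 96 kDa, leaving very little behind after years. If rabbit ApoF behaves similarly, both diets could give nearly blank LDL fractions whatever their original difference. The other human pool, an HDL-associated complex of 470 kDa, appears stable, which is why the new peak can be assigned to LDL.

The human evidence is limited, and I cannot promise it transfers to rabbits, so begin with a check.

1. Run fresh rabbit plasma, ideally from both diets, to locate the native peaks and confirm that none lies near 96 kDa. Freeze aliquots to test, after six months or more, whether LDL's loss matches the new peak while the HDL-associated pool holds steady.
2. Pool archived animals with similar lipids within each diet. Make several pools per diet, each counting as one replicate.
3. Determine lipids and total ApoF before passing the pools through a 0.45 µm filter, which can take out half the triglyceride.
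4. Connect your columns in series, load 250–500 µL and collect 1 mL fractions.
5. Place LDL by cholesterol and the 96 kDa region by standards. Measure ApoF in every tube from before LDL until albumin has passed.
6. Cut the profile at the valleys and total concentration times volume for each peak. Together, the peaks should contain about 90% or more of the loaded ApoF.
7. If the checks hold, use **original LDL-bound ApoF = LDL peak + 96 kDa peak**, excluding the HDL-associated peak.
8. Divide by loaded plasma volume for concentration. For a per-particle value, divide moles of summed ApoF by moles of apoB throughout the LDL peak.

Compare diets using equally old pools, and describe the results as reconstructed estimates.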